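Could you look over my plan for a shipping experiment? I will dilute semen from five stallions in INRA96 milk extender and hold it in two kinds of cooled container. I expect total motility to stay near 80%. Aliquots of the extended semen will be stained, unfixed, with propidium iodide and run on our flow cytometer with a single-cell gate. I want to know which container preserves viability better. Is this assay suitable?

Yes, it is. The setting that causes trouble is highly motile stallion sperm in Hanks' solution with lactate, pyruvate and albumin, a capacitation-type medium. There, staining unfixed cells with propidium iodide gives a viability roughly 20–30 percentage points below total motility, even though every swimming cell is alive. Those samples need a fixable dye, fixation and dispersal before they are run.

Your sperm will be in INRA96, and stallion sperm in that extender do not show the deficit. High motility alone is no reason to change your assay.

Split each ejaculate between the two containers so that each stallion serves as his own comparison. Keep the dilution, storage time and staining conditions the same for both halves. At the cytometer, gate on sperm, select single cells, and count those that exclude propidium iodide as membrane-intact. Then calculate the difference between containers within each ejaculate.

Go ahead with live staining, and choose your container from those paired differences.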